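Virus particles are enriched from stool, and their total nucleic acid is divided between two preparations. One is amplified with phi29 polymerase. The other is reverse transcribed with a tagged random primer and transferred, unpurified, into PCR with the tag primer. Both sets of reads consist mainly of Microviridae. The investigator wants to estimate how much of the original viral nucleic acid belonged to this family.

Read counts arise from starting amounts multiplied by recovery efficiencies. If Microviridae form a fraction p of the input and are recovered b times as efficiently as everything else, their read share is f = bp / (bp + 1 − p).

Phi29 favors small single-stranded circles, making b greater than one. Removing phi29 does not set b to one, and omitting second-strand synthesis does not set it to zero. Single-stranded DNA accepts primers while duplexes remain closed, reverse transcriptase can copy it, and carried-over primer can add the second tag. This untested account would explain why both routes can yield overwhelming Microviridae shares.

Rearranging gives p = f / [f + b(1 − f)]. A share of 0.9 implies p = 0.9 if b = 1, but about 0.3 if b = 20. Matching shares therefore cannot determine p.

Estimate b approximately by spiking in known single- and double-stranded standards and dividing their read ratio by their input mass ratio. Do this for each workflow, since neither bias is well quantified and findings conflict across laboratories.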